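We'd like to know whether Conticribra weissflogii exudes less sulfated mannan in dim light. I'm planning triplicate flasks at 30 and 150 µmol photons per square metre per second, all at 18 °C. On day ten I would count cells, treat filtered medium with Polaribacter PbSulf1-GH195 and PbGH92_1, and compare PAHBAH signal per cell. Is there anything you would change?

I would change the sample preparation, because a blank from dim flasks needn't mean that exudation stopped. Though only anecdote supports it, these enzymes can be inactive in untreated medium from this diatom while still digesting pure mannan.

Put each flask's medium through anion exchange, washing at 0.5–1.2 M NaCl and collecting 1.35–2.5 M. Desalt into a small volume, and allow for losing roughly a fifth. Spike each preparation and buffer with pure mannan near the level you need to detect, then digest beside unspiked and heat-inactivated controls. A smaller gain in a sample means interference. Use a mannan dilution series to confirm that you could measure the lower level you expect in dim light.

Is the column certain to fix things? No. Digestion can work after enrichment, but nobody has pinned down why. The window addresses both suspected causes, dilution and inhibitory glycans, and the spike tells you whether it succeeded in your samples.

Compare light levels only when recovery and sensitivity pass, giving blanks as "not detected" with their limit. Enrich and retest any sample that fails.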